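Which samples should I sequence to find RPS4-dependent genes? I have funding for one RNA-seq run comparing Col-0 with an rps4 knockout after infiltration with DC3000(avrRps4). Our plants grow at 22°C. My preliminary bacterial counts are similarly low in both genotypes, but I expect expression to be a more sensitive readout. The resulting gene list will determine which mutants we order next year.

Establish a resistance phenotype near 24°C before collecting any RNA. At 22°C, Columbia can compensate for losing RPS4, partly through SNC1. You could be comparing two successful immune responses and miss many genes that RPS4 controls. At 24°C, the knockout can become fully susceptible while wild type stays resistant. Not every lab sees this, so verify it with plate counts first.

Raise and infect both genotypes at 22°C and 24°C, measuring temperature beside the leaves and matching light and humidity. Infiltrate avrRps4 and empty-vector strains separately at 5×10⁴ CFU/mL, and plate on days 0, 2 and 4. Protection is the empty-vector mean log10 count minus the avrRps4 mean log10 count.

Sequence both genotypes with both strains at the temperature where wild type reproducibly keeps protection and the knockout loses it. If both stay protected, try slightly warmer, remembering that wild type also fails by about 28°C. Describe your list as RPS4-dependent in Col-0 at the chosen temperature.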